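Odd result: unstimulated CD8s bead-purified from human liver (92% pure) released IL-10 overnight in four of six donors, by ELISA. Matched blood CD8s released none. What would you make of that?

I'd suspect the other 8% first, although the CD8s could be contributing.

- Contaminating Kupffer cells or monocytes are likeliest, since they readily make IL-10, especially after endotoxin exposure from collagenase. Sort live CD3+CD8+ lymphocyte-sized singlets and see whether the signal disappears.
- Some liver CD8s acquire CD14 from myeloid cells and can make IL-10 without restimulation, so dumping CD14 could remove real producers. Labs differ on how common they are, so stain CD14 separately, before and after the beads, which may deplete them.
- Isolation may have activated the cells. Put blood through the same digestion and bead protocol as a control.

Next time, compare bead-purified cells, sorted CD14-positive and CD14-negative CD8s, and sorted CD8s with myeloid cells added back. If the sorted cells still secrete, confirm with an IL-10 capture assay. Meanwhile, check whether your four positive donors had more CD3-negative myeloid contamination, and whether their readings sit comfortably above the lowest standard.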